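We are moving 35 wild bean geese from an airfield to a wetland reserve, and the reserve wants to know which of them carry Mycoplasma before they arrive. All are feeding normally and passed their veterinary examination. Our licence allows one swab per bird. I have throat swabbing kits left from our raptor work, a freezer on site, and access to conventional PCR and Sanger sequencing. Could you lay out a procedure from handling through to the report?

Spend your one swab on the cloaca. Many familiar avian mycoplasmas live in the airways, but those of geese are associated with the cloaca and reproductive tract, and healthy wild birds carry them there too. Throat sampling could miss around nine in ten detectable carriers, however broad your PCR.

1. Ease a sterile synthetic swab about 1–2 cm into the vent and rotate it against the wall, so that you collect material from the lining and not just faeces.
2. Put it in PCR-compatible transport medium or preservative, keep it cool, and freeze it the same day at −20 °C or below.
3. Screen the extracted DNA with a genus-specific 16S rRNA PCR. Include an internal amplification control, since faecal inhibition can make a carrier look negative.
4. Run species-specific PCRs on the positives. Start with M. anserisalpingitidis, the likeliest finding, and follow with M. anseris, M. anatis and M. cloacale.
5. Sequence the 16S product of anything still unidentified. A sizeable minority may match none of the four assays, and these may be an unnamed goose Mycoplasma.
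6. Confirm a selection of the M. anserisalpingitidis results by sequencing part of rpoB.
7. Give the reserve each bird's result and the number positive divided by the number tested, stating the host species and swab site.

Warn the reserve that most of the birds may be positive, and that finding DNA establishes neither disease nor transmission.

The evidence for this site is limited and comes mostly from dead birds in one region, so the size of the advantage may differ in your live geese. If the licence can be amended, swab both sites in some birds and compare how many are positive only in the cloaca with how many are positive only in the throat. Keep your existing protocol for the raptors, since this preference does not extend to unrelated birds.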